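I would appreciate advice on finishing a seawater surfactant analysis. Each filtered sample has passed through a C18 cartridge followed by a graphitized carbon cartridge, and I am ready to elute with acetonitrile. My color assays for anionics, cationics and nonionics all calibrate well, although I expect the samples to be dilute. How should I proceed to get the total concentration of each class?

Resist pooling the eluates, however dilute they are. C18 recovers mainly anionics and carbon mainly cationics, with nonionics on both. That partial separation matters because anionics mask cationics in dye assays, while cationics inflate nonionic readings. Dry and redissolve each eluate by itself, then measure all three classes in each against its own cartridge blank. For every class, multiply each extract's concentration by its volume, sum the two amounts, and divide by the seawater volume. Some masking can survive, so check a cationic spike in replicate extracts before interpreting a nondetect.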